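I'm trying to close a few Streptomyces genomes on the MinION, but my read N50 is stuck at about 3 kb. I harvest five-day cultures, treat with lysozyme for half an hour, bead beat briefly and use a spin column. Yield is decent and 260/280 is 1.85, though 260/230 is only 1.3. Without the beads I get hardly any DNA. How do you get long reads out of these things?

Bead beating is probably shearing your DNA, with the column adding to it. Younger mycelium should lyse without beads.

1. Grow for 24 to 48 hours in TSB or YEME with 0.5% glycine, using baffled flasks.
2. Wash and disperse about 100 mg of mycelium. Digest in sucrose-Tris-EDTA with 5 mg/mL lysozyme and RNase A for one to two hours at 37°C.
3. Add SDS to 1% and proteinase K to 0.5 mg/mL for two hours at 55°C. Test a drop first, and if it doesn't turn viscous, digest longer with mutanolysin.
4. Clean with CTAB/NaCl and chloroform, spool from isopropanol and wash twice in 70% ethanol, which should improve your 260/230.
5. Dissolve overnight, use wide-bore tips and prepare a ligation library.

If short fragments persist, use a Short Read Eliminator kit.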